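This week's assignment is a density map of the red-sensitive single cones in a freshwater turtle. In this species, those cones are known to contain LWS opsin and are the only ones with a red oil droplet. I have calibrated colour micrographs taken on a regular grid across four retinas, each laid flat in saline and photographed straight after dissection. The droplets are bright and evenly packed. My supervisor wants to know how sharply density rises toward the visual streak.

Most people would just count the red droplets, and I see no reason to do otherwise. I would hesitate if the marker had come from wholemount in situ hybridization, since that procedure can apparently cost a retina some of its photoreceptors and deform the map. But these pictures show fresh tissue with a natural marker, so there was no such treatment during which cones could disappear. I will score one cone per red droplet, convert the scores to cells per mm² using the image calibration, and plot them against distance from the streak.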